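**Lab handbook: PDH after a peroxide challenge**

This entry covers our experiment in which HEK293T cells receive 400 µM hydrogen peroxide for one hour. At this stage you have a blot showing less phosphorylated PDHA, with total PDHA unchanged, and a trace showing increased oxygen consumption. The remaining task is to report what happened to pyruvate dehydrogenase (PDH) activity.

Expect activity to have fallen. Reversible oxidation of Cys488, Cys586 and Cys618 on the E2 subunit, DLAT, can override the loss of inhibitory phosphorylation. Results differ between labs, so confirm this in your cultures.

1. Standardize density and timing, because cells can clear most peroxide within half an hour.
2. Assay PDH activity per unit protein in mitochondria isolated with phosphatase inhibitors. This is the deciding measurement. Check buffers for reductants, which could erase the inhibition.
3. Assess oxidation in parallel. Lyse with N-ethylmaleimide to block free thiols, reduce with DTT, and label with PEG-maleimide, removing excess reagent between steps. Blot for DLAT beside a control without DTT, and divide shifted by unshifted intensity in each lane.
4. Repeat with the kinase inhibitor dichloroacetate, because a persisting deficit argues against phosphorylation as the cause.
5. Record respiration with and without a glutaminase inhibitor, because glutamine use can raise oxygen consumption while PDH slows.

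Until then, report that inhibitory phosphorylation decreased, and that activity was not measured and may have fallen through DLAT oxidation.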